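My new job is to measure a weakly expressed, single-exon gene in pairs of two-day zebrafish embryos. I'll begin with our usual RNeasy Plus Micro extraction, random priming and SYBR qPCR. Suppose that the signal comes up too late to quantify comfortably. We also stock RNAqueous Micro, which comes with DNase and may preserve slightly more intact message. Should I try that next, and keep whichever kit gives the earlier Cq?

That rule would pick a purification by how much signal comes out of it. Wherever an impurity registers as product, such a contest can reward the method that purifies worst. An extra treatment in the protocol is no guarantee either, until someone measures what it leaves.

For a single-exon gene, genomic DNA is exactly that kind of impurity. An earlier Cq might just mean more chromosome in the eluate, and I'd be congratulating myself on sensitivity while overestimating expression.

I couldn't have guessed the ranking from the manuals. At two embryos, RNeasy's gDNA Eliminator column alone leaves only traces. RNAqueous leaves more DNA after its DNase, and some persists through a second treatment. The explanation is unknown and the evidence is from one laboratory, but RNA yields are comparable, so I have little reason to move.

I'll keep RNeasy and try more embryos per tube. A bigger load might saturate the column, so each input needs its own check: 2 ng of RNA, no reverse transcription, and assays for my gene and a multicopy repeat, with no-template wells. The repeat will show residue that my gene's primers would miss. If it alone comes up weakly, I can carry on. If my gene comes up too, I'll digest with a heat-labile double-strand-specific DNase and repeat the check before believing any improvement in Cq.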